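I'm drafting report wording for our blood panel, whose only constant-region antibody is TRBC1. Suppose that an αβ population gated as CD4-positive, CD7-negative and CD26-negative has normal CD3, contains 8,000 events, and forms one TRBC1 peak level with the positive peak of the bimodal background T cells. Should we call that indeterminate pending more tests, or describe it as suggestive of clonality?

Too few cells is the usual objection to reading a single peak, but 8,000 events is ample.

You are, though, judging uniformity with a reagent for just one of two alternatives. That becomes unsafe when the signal is too weak to assign, or when the same signal was used to choose the cells. TRBC1-only staining often throws up dim subsets in benign samples, by an unknown mechanism, and those have to be called indeterminate.

Your peak is as bright as the normal positive cells in the same tube, so there is no dim subset to explain. The gate also comes from other markers, which leaves a polyclonal population free to show two peaks.

Use your second wording. Describe a phenotypically distinct CD4 population with uniform TRBC1 expression, suggestive of clonality, and give its percentage of lymphocytes for interpretation with the clinical findings as usual.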